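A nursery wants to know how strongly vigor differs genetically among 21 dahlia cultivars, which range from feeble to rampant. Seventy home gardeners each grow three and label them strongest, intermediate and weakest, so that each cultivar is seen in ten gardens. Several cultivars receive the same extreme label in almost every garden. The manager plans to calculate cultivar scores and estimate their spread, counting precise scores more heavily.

Question 1: In which direction is the manager's estimate likely to err?

It will probably be too small, although extreme scores might suggest the opposite. Without occasional reversals, ranks cannot locate the strongest and weakest dahlias. Their variances balloon, and the cultivars contributing most to the spread scarcely count.

Question 2: How should the calculation be done and checked?

Fit Thurstonian scores with residual variance one, and turn their covariances into quasi-variances q, which give each score its own uncertainty. Use REML with random cultivars and weights 1/q to obtain the genetic variance. Look for runaway q among the outermost scores. Then repeat both stages on simulated rankings, trying true SDs above the fitted one, because a low estimate can make ten gardens look sufficient.

Question 3: What would improve the answer most?

More gardens would. Roughly 30 per cultivar usually serve below a genetic-to-residual SD ratio of two, whereas higher ratios may demand over 100. These are approximate guides from a narrow set of simulations. Failing that, the nursery should retain every cultivar and present only their order.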